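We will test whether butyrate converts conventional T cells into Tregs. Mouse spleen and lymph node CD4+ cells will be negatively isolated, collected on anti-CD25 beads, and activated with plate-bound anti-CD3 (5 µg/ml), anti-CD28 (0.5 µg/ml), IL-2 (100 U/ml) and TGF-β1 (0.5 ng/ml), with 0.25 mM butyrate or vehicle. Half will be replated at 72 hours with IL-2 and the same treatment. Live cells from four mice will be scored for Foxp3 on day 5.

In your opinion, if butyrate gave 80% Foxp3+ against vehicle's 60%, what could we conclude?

Let's follow the cells into the well. Negative isolation gives us total CD4+ cells, of which roughly 10% are Tregs. We then collect them on anti-CD25 beads. In an unimmunized mouse, CD25+ CD4+ cells are mostly Tregs already, typically around 80 to 90% Foxp3+. The conventional cells we wanted are in the flow-through.

We might ordinarily worry that a few contaminating Tregs expand preferentially in butyrate. Starting from 1 or 2%, they would need an enormous advantage to explain a 20-point gap. Here they are the bulk of the culture, so modest differences in survival, division or Foxp3 retention will do it.

Suppose we start at 90% Foxp3+. Both arms have then fallen, with vehicle falling further. Moving from 60% to 80% changes the ratio of positive to negative cells from 1.5 to 4, a factor of about 2.7. If butyrate cost the Foxp3-negative minority just one and a half divisions over five days, we would get that result with no conversion at all, which is plausible for a histone deacetylase inhibitor. TGF-β might convert some of that minority too, but the endpoint cannot separate this out.

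We could conclude only that butyrate maintains a higher Foxp3+ fraction in a Treg-enriched culture. To test conversion, we should keep the CD25-negative fraction, ideally sort CD44-low, CD62L-high, Foxp3-reporter-negative cells, and check Foxp3 on day 0, then follow absolute counts and a division dye. If "collected" was meant to describe depletion, and that day-0 check is clean, the same result would support enhanced TGF-β-driven conversion.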